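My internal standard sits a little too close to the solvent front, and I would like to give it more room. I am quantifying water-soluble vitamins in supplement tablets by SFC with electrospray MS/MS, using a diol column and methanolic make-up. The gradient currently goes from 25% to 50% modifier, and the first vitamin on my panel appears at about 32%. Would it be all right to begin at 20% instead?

Yes, weakening the initial eluent is the normal remedy. It can backfire when the start is only a few percent modifier, because nearly pure CO2 can make the spray pulse and leave an early standard with unreliable areas. At 20%, your whole run remains well above that region.

Make the change, let the column equilibrate, and confirm that the standard now stands clear of the front with the vitamins still separated. Then update your acquisition windows, run your usual repeatability injections of tablet extract, and recalibrate under the new conditions.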